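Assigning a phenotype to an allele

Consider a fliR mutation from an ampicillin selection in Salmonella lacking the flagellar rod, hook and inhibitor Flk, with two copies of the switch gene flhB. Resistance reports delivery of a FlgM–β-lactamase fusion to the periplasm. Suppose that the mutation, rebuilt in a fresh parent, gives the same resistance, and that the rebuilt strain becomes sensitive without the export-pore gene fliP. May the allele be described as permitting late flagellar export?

The natural course is to credit the fliR allele, and here that is correct. Newly selected survivors in this Salmonella background include secY mutants, whose resistance is independent of the flagellum, so survival alone proves little. This allele, however, confers resistance in a parent that never underwent selection, and that resistance requires FliP. The allele is therefore sufficient, and the route is flagellar. Sequencing secY would add nothing to that conclusion. Report the mutation as a flagellar export allele and proceed to characterize it.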